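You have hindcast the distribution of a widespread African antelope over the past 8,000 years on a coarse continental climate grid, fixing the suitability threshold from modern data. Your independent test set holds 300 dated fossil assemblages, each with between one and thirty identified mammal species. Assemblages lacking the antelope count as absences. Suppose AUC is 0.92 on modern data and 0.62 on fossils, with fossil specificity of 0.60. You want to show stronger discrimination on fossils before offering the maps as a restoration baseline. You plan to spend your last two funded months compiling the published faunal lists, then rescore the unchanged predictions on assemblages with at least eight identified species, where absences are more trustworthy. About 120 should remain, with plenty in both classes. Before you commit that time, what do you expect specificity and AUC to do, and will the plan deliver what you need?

A short faunal list can easily omit an antelope that lived nearby, and each omission in suitable habitat counts against a correct prediction. Removing such lists should help, provided list length mainly reflects sampling. Even then, the gain is limited. If a third of my absences are false and score like presences, removing every one would lift AUC only from 0.62 to about 0.68. With 120 assemblages and plenty in both classes I could recognise a large improvement, but that one would be comparable to the sampling error.

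What else makes a list short? The number of species identified also depends on how many lived there. Across Africa, deserts support few mammals, while savannas support many, including most widespread antelopes. Poor bone preservation can shorten rainforest lists too. A cutoff of eight species is therefore likely to select on climate, discarding many of the places where the antelope really was absent and where my model most easily says so.

The remaining absences would lie disproportionately in rich faunas with broadly suitable climates. They may be more trustworthy, but they could reflect local vegetation, water or hunters' choices, which a coarse grid cannot see. Of every 100 current absences, 60 are correctly predicted. If the filter keeps 15 of those and 20 of the other 40, specificity falls to 0.43. Those numbers are illustrative, but they show how better labels can yield a worse score. The fixed threshold cannot compensate, and AUC suffers as well because the lowest-scoring absences have gone.

On balance, I expect specificity to fall and AUC to stay near 0.6 or slip. I am only moderately sure of the direction, since I have not seen where the short lists lie, but fairly confident that strong discrimination will not emerge. I will not commit the two months on that hope. I will spend a few days checking list lengths for a random sample of correctly and incorrectly predicted absences and, unless the filter clearly favours the correct ones, write up the maps as insufficiently validated for restoration.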